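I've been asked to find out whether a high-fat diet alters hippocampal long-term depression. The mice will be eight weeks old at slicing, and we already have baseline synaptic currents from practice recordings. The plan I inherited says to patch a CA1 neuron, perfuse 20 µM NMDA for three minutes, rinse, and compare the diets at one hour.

The rinse needs changing. Even this brief exposure can leave some neurons permanently depolarized, and if diet affects which ones I lose, I'll be comparing differently selected survivors.

I'll prime another line with the antagonist APV at 100 µM and run it for five minutes immediately after NMDA, before rinsing. That blocks the action of leftover agonist while still allowing depression. All my bath solutions will contain 1.3 mM magnesium and 1 mmol/L ascorbate, which reportedly help cell health. Each ingredient's separate benefit is unmeasured, so I'll tally unrecovered cells for each diet.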